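Reading quickly, I would take a weak amyloid signal in ultracentrifuged brain extract to mean that few aggregates can be extracted. But the lowest-ranking mouse model can come top after a gentler spin, probably because fragments of its loose plaques stay suspended. A verdict on one fraction need not hold for its source.

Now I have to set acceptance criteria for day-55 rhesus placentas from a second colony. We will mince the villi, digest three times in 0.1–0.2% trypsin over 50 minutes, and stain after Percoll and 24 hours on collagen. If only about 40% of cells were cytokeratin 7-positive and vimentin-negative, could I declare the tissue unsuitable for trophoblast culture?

I would again be judging a source by a selected portion. Our stopping time acts like the spin force, and the unspent villi are my pellet. The physics differs, but the target can hide in either discard, and I could reject perfectly good placentas.

In fact, roughly 40% is ordinary for those first digests. The abundant trophoblasts come in rounds 4–8, typically above 90% purity after Percoll and plating. Before judging, I will give the residue five more 30-minute rounds of 0.2% trypsin with agitation, quench with 10% serum, and process them as a separate pool. Acceptance will rest on that pool, stained for both markers, since cytokeratin alone makes both pools look clean.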